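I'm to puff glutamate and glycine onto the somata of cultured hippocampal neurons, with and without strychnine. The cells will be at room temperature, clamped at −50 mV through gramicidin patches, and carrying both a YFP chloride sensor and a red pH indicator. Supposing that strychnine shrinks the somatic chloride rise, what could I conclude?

Most people would worry about acid quenching YFP, but the indicator lets me correct for that.

What gives me pause is assigning a contribution from one blocker. If it also shifts a coupled process, the difference contains both effects. BES, used to suppress methanogens, can stimulate methane production in oxygenated lake water, possibly through photosynthetic bacteria, so subtraction undercounts its target.

My coupled process would be voltage. In a free-running neuron, strychnine removes a shunt, letting glutamate depolarize further, which can drive enough chloride through other routes to enlarge the response. But that requires a voltage that can move. Here the amplifier holds the soma at −50 mV in both conditions, just where I'm stimulating and measuring.

So a smaller rise would mean that strychnine-sensitive receptors contribute to chloride entry at that voltage. I'll interleave drug and vehicle runs, compare peaks from their own baselines, and report it that way.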